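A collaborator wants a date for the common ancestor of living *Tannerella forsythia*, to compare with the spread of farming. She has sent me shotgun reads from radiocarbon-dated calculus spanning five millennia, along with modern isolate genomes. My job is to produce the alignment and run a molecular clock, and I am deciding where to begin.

I should assemble each sample and identify its species before building any alignment. Old calculus often holds *Candidatus* Tannerella abscondita, which maps to *T. forsythia* and, lacking prtH and forsylisin, looks plausibly ancestral. Including it would make my clock treat divergence between species as change within one, distorting both rate and date.

I will cluster the binned genomes with representatives of the whole genus at 95% average nucleotide identity and check the groups against a marker tree. Competitive mapping will flag mixtures. Only confirmed, unmixed *T. forsythia* will enter the dating run.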